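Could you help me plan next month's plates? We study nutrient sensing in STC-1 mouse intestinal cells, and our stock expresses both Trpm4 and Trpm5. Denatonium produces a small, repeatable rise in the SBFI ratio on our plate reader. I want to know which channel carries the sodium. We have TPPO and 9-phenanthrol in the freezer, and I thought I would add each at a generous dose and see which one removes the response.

Make separate knockdowns of Trpm4 and Trpm5 your main test, and treat the drugs as supporting evidence.

A blocker can create a signal of its own. In human HGT-1 gastric cells, 500 μM TPPO raises the SBFI reading about as much as 3 mM caffeine does. Adding both roughly doubles the response, although most of caffeine's effect depends on TRPM5. You could therefore dismiss a channel that matters. Nicotine is a poor substitute because it lowers resting sodium there. The TPPO evidence covers one line at one high dose, so check it in STC-1 cells. The spectral overlap between 9-phenanthrol and SBFI applies in any cell, and washing may not clear the compound.

1. Prepare mock, non-targeting, Trpm4 siRNA and Trpm5 siRNA groups. Verify silencing by qPCR. Losing around half the transcript can be enough.
2. Give each group vehicle and denatonium. Use six wells per condition in at least four independent experiments, since the rise may be only a few percent.
3. Excite at 340 and 380 nm and collect at 500 nm every five minutes. Compare at 30 minutes, provided that suits your time course.
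4. From the ratios, calculate response = R(denatonium)/R(vehicle) − 1. Then calculate inhibition = 1 − response(knockdown)/response(non-targeting). A reproducible reduction supports involvement.
5. Titrate TPPO alone, looking for a dose that leaves the baseline unchanged. At that dose, run vehicle, denatonium, TPPO and both, comparing both minus TPPO with denatonium minus vehicle. If every dose shifts the baseline, rely on knockdown. A drug effect that survives silencing suggests another target.
6. Confirm that the rise vanishes in sodium-free buffer and is absent with a stimulus using an unrelated pathway. If possible, measure sodium by elemental mass spectrometry, because SBFI percentages are not concentration changes.

If hormone release is your eventual interest, measure it separately, as it may fall much less than sodium entry.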